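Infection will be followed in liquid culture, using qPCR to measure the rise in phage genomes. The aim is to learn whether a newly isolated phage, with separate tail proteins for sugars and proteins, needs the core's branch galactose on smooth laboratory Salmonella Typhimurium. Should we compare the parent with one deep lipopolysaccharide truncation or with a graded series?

Neither design suffices, since all these truncations also lack O-antigen. For Gifsy-1 on Typhimurium, that loss permits infection through a protein without the otherwise essential galactose. Our phage might do likewise, and genome counts would not distinguish the routes.

The primary comparison will therefore be parent, waaB deletion and complemented deletion, with retained O-antigen checked by silver staining. We will add an intact-core rough control, assay adsorption even where phage multiplies, and verify protein candidates in the parent. We will call the galactose required if deleting waaB blocks multiplication and complementation restores it.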